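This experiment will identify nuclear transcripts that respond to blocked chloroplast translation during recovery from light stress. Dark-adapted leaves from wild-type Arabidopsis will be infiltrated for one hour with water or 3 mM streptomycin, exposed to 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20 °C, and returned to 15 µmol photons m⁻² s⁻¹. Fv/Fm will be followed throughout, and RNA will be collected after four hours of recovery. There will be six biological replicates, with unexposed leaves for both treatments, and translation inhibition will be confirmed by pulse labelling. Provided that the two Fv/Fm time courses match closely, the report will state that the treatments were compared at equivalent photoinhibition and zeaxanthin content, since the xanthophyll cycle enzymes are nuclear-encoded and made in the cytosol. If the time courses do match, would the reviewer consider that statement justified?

The controls deal with several ordinary concerns. Water infiltration accounts for flooding the leaf, unexposed leaves reveal effects of the drug alone, and pulse labelling establishes that translation was inhibited. Six replicates should give a reasonable comparison of the curves. None of these measures a pigment, so the zeaxanthin claim rests entirely on fluorescence and on where the enzymes are made.

Cytosolic synthesis means that streptomycin should not directly stop production of those enzymes. Both work inside the chloroplast, however. Violaxanthin de-epoxidase is activated by an acidic lumen, while zeaxanthin epoxidase needs NADPH and oxygen and can lose activity under photo-oxidative stress. Blocking replacement of the D1 protein can change electron transport and stress levels, and therefore the balance between these reactions. Four hours in dim light is a period when zeaxanthin is being converted back, so a difference in epoxidation could leave quite different amounts at harvest.

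Would matching Fv/Fm curves exclude that? The ratio falls both when reaction centres are damaged and when sustained quenching, partly associated with zeaxanthin, persists. It cannot say how much each contributes. Streptomycin is expected to slow recovery by preventing repair, so a close match would need explaining. The brief exposure might have caused little damage, with both curves mainly reflecting relaxation of quenching. Alternatively, greater damage in treated leaves might be offset by less quenching. Zeaxanthin can also be present without quenching strongly, so pigment differences need not appear in the curves at all.

If pigment content or damage did differ, the associated oxidative signals could alter nuclear transcripts. Those changes would still follow from the treatment, but the report would wrongly have excluded photoprotective state as their cause.

The reviewer would not consider the statement justified. Whether zeaxanthin actually differs is uncertain, but the evidence clearly cannot establish equality. The report should claim only comparable Fv/Fm, and include zeaxanthin only if HPLC of parallel leaves, frozen at the end of exposure and at RNA collection, shows that it matches.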